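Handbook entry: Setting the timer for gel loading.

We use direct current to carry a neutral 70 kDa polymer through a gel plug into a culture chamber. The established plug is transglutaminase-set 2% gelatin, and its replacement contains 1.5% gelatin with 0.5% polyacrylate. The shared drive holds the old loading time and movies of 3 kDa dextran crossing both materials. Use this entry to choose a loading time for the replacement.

1. Do not rescale the timer from those movies. Large dextran may travel half as fast as small in gelatin, but half again as fast in the blend, so you could load threefold too long.
2. Image 3, 10 and 70 kDa dextrans through both plugs in triplicate, in culture medium, because medium also affects transport.
3. Compute μ = (v_on − v_off)/E, correcting velocity for diffusion and field strength E.
4. Estimate time as distance/(μE), using the 70 kDa value to match the cargo.
5. Confirm arrival once, since support for this reversal is sparse and varies between labs.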